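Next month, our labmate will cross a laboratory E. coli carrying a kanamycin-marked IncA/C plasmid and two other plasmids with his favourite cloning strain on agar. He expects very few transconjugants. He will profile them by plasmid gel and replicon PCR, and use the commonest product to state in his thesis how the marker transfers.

Using one recipient is customary, but can hide routes, because another may yield a different main product. One Salmonella IncA/C–IncX1 donor shows this.

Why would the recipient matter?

The cause is unknown. Strains may differ in which products they let in or keep.

Since results vary between labs, he should check his donor by portioning each independent culture among several recipients and seeing whether products follow strain or culture. If they follow culture, he needs more independent matings. His thesis should treat recipients separately and, even if they agree, cover only those tested.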